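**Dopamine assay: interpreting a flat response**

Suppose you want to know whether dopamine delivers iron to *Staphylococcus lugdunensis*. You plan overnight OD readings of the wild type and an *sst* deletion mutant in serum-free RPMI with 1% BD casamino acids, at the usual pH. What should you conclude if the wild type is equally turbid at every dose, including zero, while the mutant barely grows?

**Cause.** This medium lets the wild type import iron through Sst without any added ligand, probably on a catechol-like impurity in the casamino acids. The mutant is starved of iron, and the wild type has little room to improve. The pattern therefore shows neither that dopamine is inactive nor that the mutant is generally unfit.

**Fix.**

1. Withhold iron by adding heat-inactivated horse serum, starting at 0.05%.
2. Give washed cells of each strain no ligand, excess FeCl₃, or 50 µM norepinephrine.
3. Adjust the serum until neither strain grows unaided, both grow with iron, and norepinephrine rescues only the wild type. If the mutant lags even with excess iron, look for another defect.
4. Repeat the dopamine series at that serum level, using the same lot of casamino acids.
5. For each strain, subtract the OD without dopamine from the OD at each dose.

If only the wild type gains, conclude that dopamine supplies iron through Sst. If neither gains while the norepinephrine control works, score dopamine as inactive at those doses.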